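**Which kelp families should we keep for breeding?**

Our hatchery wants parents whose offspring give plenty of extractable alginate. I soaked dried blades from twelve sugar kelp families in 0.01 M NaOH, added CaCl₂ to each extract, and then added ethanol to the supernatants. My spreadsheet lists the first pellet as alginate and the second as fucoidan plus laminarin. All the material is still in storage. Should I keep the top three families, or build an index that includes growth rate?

**Best answer**

Those pellets formed when calcium met an extract that probably contained little alginate. Alkali that dilute frees fucoidan more readily, and calcium is unselective, so the solid can be richer in fucose than in mannuronic acid. Your alginate column could be several times too high, conceivably ten or more, and either selection scheme might reward the wrong trait.

Rebuild that column first. Wash, dry and reweigh both precipitates from each family. Hydrolyse portions with sulfuric acid, including a known alginate to measure recovery. Determine mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography, and measure ash separately.

Add the two recovery-corrected uronic acid mass fractions, multiply by 0.907 and by precipitate mass, and divide by dry blade mass. Do this for your "fucoidan" too, since alginate can stay dissolved until the ethanol goes in. Relabel both columns according to their sugars, then rank the families on measured alginate, adding growth if you wish.

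The size of this bias is poorly documented, so don't assume it is equal across families.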